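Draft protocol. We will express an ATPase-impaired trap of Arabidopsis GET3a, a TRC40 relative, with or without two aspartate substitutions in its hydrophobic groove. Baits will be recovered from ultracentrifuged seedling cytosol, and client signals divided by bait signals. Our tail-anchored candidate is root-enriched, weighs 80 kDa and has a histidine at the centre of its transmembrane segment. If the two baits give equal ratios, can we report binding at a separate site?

Comments. Unequal bait recovery is the obvious worry, but dividing by bait signal already allows for it.

The weaker point is that a small edit is taken to have shut something down completely. If the edited part still functions, its work gets assigned elsewhere. A widely used "dead" mutant of the kinase LKB1 still restores some functions in tumour cells, probably through remaining activity, so those functions falsely seem not to need catalysis.

Your substituted groove could likewise still hold the candidate, and you would report a site that isn't there. In human TRC40, L190D/I193D appears to alter selectivity: ordinary clients are lost, including those with alternative routes, while golgins with a central histidine remain. The charge explanation is unproven, and whether the plant protein behaves this way needs testing.

1. Flag the candidate as a possible exception, and include an ordinary client with a nonpolar anchor.
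2. Build a third trap with lysines at the same two positions, and process all three without detergent or crosslinker.
3. If only lysines reduce recovery, suspect charge-sensitive groove binding, and replace the histidine to test its role.
4. If both mutants keep the candidate but lose the ordinary client, propose another binding mode.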